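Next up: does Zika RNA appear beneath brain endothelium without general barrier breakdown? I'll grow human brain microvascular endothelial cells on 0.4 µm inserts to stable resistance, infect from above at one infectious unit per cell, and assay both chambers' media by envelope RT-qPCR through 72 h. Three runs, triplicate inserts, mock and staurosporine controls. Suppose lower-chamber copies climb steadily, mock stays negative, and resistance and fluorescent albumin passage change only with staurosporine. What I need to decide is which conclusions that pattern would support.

Your RT-qPCR responds to a short stretch of envelope sequence, whether it sits in an infectious virion, a defective particle, a vesicle or debris. Non-infectious material could account for much of the signal, since genome copies usually far outnumber infectious units. That would matter for a claim about infectious virus crossing, but your question is whether RNA appears underneath, and the assay measures that directly. Negative mocks and a steady rise make contamination or nonspecific amplification unlikely.

It also helps to picture what you would see if the cells transported or released nothing. Some apical virus could still seep through rare gaps present from the start, and PCR could detect it without any change in resistance or albumin passage. This limits what you can say about the route, but rare gaps are not general breakdown. Comparing the fraction of apical RNA that reaches the lower chamber with the fraction of albumin that does would help show whether baseline leakage is a plausible source.

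Could general breakdown be occurring unseen? It would have to admit viral material while escaping both a measure of ion flow and a tracer much smaller than a virion. That is unlikely when the monolayers start with stable resistance and staurosporine shows that both assays respond to damage. Small or brief local openings remain possible.

So the pattern would support your conclusion that Zika RNA accumulates beneath these monolayers over 72 h without detectable general loss of barrier function. It is compatible with infection followed by basolateral release, with transcytosis, or with limited local passage, and does not choose among them. Rising total copies across both chambers, beyond the input, would additionally support replication. If you later want to say that infectious virus reaches the lower side, add a plaque or focus assay of that medium.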